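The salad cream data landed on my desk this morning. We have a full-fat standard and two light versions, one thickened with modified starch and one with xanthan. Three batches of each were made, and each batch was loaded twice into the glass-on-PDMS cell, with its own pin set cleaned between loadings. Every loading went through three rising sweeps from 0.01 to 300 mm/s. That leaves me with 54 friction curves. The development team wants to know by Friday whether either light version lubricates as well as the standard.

My first thought is to call sweep 1 running-in and average the other two. But the same dab of salad cream stays in the cell throughout, being warmed and sheared, so each sweep measures a different state of it. Only the first sees nearly intact product.

Friction can fall proportionally more in starch- and gum-thickened light recipes, so the standard's advantage could be almost gone by sweep 2. Perhaps its droplets form an oil film at once while the thickened ones must break down first, although that explanation is unconfirmed. Dropping sweep 1 could have me reporting a false match, and pooling all three would dilute the gap. I will keep all three apart.

1. I will confirm in the log that all loadings had the same history: 37 °C, 1 N and five minutes of rest before each logarithmic sweep.

2. At each speed, I will average only sweeps with the same number: mean μ_k(v) = Σ_j μ_jk(v)/N, for sweep k over N loadings j. Standard deviations get the same grouping. For claims about recipes, my independent replicates are the three batch means.

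3. I will draw three panels, one per sweep, each showing all the recipes against log speed.

4. I will compare recipes within panels, keeping the slowest speeds. The light versions may differ most at the boundary friction peak, probably below about 0.2 mm/s, but I must locate it on my curves.

5. I will calculate (μ₁ − μ₃)/μ₁ at that peak for each loading and compare the drops between recipes.

6. I will inspect the second loading on each pin set. If high initial friction returns, permanent wear cannot explain the fall. If only new pins show it, conditioning is likely.

I would discard sweep 1 only if it reflected conditioning alone, and pool only if the sweeps agreed within replicate scatter for every recipe. Otherwise, Friday's report will answer separately for fresh and worked salad cream.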